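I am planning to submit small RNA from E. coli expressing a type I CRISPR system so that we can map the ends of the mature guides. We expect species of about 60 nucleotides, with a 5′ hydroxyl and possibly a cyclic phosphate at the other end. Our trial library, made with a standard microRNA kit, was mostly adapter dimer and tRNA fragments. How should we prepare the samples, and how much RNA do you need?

Treat the RNA with T4 polynucleotide kinase (PNK) before library preparation. Standard microRNA kits need a 5′ phosphate and a 3′ hydroxyl, so your guides would not have ligated, leaving adapter dimers to dominate.

Plan on 5 to 10 µg of DNase-treated total RNA per sample, at 100 ng/µL or more, and confirm the facility's minimum before shipping. Extract with hot phenol or TRIzol, avoiding columns that lose RNA below 200 nucleotides. Three replicates and a control lacking the processing nuclease will help distinguish mature ends from degradation.

Incubate with 10 to 20 units of PNK without ATP for an hour at 37 °C, ideally at pH 6 to 6.5, to remove the cyclic phosphate. Clean up, then phosphorylate for 30 minutes with fresh PNK in standard buffer with 1 mM ATP. Keep an untreated aliquot to confirm that recovery depends on end repair.

Next, excise roughly 40 to 70 nucleotides from a denaturing gel to exclude most full-length tRNA, and use 10 to 50 ng in the kit. Change the final size selection too, because the microRNA window would discard your guides. Expect about 180 to 190 bp with typical single-index adapters.

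Request 5 million reads per sample, at least 75 bases long, to capture both ends. If tRNA still dominates, extract RNA from affinity-purified Cascade instead.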